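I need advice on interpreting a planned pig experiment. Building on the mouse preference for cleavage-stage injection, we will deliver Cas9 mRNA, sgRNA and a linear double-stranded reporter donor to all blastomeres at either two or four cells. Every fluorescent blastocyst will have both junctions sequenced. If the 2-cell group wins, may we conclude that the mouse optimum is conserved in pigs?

A referee's first thought would be fluorescence from random integration, which your junction sequencing addresses. The harder issue is that experience in one species has set the range you will search in another. If the optimum has moved outside that range, the nearest condition still wins, and a point on a slope gets mistaken for a peak.

Two cells is the earliest stage you test. You could therefore recommend it to other pig laboratories when efficiency is already falling by then.

Cynomolgus embryos would mislead you in just this way. They do better at two cells than at four, the stage closer to their genome activation, yet zygotes do far better than either. For monkeys, the default is therefore to inject zygotes. With sparse evidence and no established mechanism, I can only suspect something similar in pigs.

Add a zygote group from each embryo batch, and compare positive blastocysts per embryo injected. Claim conservation only if 2-cell injection beats that group too. If zygotes win, stay with them and test a brief knockdown of POLQ to reduce competing end joining, starting from 100 ng/µl CasRx mRNA and three or four pig-specific guides at 50 ng/µl each.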